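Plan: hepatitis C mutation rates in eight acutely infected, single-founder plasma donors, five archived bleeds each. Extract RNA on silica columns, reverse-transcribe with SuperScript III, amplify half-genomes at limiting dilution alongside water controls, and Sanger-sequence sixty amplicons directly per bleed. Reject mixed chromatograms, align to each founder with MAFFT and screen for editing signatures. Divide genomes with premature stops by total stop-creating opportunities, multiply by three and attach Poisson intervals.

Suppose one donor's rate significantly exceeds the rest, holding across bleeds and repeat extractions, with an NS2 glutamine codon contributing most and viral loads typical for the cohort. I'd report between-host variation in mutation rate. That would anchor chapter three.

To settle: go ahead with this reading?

Counting stops gives us a mutation rate only if each stop is a fresh viral error that leaves no descendants. We would then expect stops scattered over many eligible codons. In this donor, one codon supplies most of them, bleed after bleed, so we need to ask whether we are counting independent events.

Some explanations fall away. Direct sequencing at limiting dilution excludes most PCR errors, typical viral loads argue against scarce template, and repeat extractions make a handling accident unlikely. A glutamine codon becomes a stop through a C-to-U change, so editing is possible, although our screen makes widespread editing less likely.

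Inheritance is harder to dismiss. Defective hepatitis C genomes can be packaged with help from intact ones in the same cell. An NS2 stop also cuts off translation of the downstream replicase, making rescue more demanding, but if such a lineage persists, we count one mutation many times. Alternatively, this founder's local sequence could create a hotspot for the viral polymerase or for SuperScript III. A reverse transcription error gives a clean chromatogram because it is already in the single cDNA we amplify. All of these would recur across bleeds and extractions, and none requires a higher genome-wide rate. Poisson intervals would make the excess look more convincing than it is.

I am fairly sure the proposed reading risks mistaking a single-site effect for host variation, though much less sure of the mechanism. We should first recalculate every donor's rate with that codon excluded and other recurring stops counted once. We should then check whether the stop-bearing genomes share additional mutations, which would support common descent, although their absence this early would not exclude it. Unless the excess survives across independent sites, it should not anchor chapter three.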